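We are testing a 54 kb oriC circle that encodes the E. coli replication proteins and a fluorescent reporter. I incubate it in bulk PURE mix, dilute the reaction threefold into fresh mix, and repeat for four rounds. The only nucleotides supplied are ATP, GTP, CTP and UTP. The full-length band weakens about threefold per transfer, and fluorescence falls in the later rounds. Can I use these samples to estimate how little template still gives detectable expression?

Yes, you can read this as a straightforward dilution series. Shortened circles displace a large one when DNA is being copied over repeated passages, because they finish replication sooner. Dextran is worth trying in that situation. Your mix contains no dNTPs, so no circle can replicate, and the fading band matches the dilution you impose. Neither crowding nor droplets are called for.

Calculate the template in each round as the starting concentration divided by 3 raised to the number of transfers. Check that against gel standards wherever the band is visible. For each round, subtract the fluorescence measured immediately after transfer from the final reading, since reporter protein is carried over too. Plot that gain against template concentration, and find the lowest concentration that exceeds the mean of your no-template blanks by three standard deviations.

Transferred mRNA can also contribute signal and make the limit look better than it is. Confirm your estimate by diluting purified circle directly into fresh mix at a few concentrations around that value.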